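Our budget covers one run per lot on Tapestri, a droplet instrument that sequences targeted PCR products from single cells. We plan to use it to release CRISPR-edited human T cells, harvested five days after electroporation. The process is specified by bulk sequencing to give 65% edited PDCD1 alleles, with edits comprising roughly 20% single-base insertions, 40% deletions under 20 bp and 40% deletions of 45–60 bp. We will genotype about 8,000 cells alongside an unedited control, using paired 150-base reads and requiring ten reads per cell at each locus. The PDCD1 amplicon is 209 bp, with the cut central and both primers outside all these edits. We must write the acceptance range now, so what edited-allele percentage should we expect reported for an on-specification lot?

The 65% comes from bulk sequencing, so would Tapestri count the same alleles? Of every hundred, 35 are unedited, 39 carry small edits and 26 carry deletions of 45–60 bp. Sampling error across 8,000 cells is about half a percentage point, which is negligible. Random allele dropout miscalls individual cells, but loses edited and unedited copies alike, leaving the average largely intact.

Could the longer deletions fail to amplify? Both primer sites survive, and products of 149–164 bp should amplify well. Bead cleanup might disfavour them, though adapters add enough length that I doubt it would remove them outright.

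Will they be recognized once sequenced? A central 60 bp deletion leaves about 75 bases on either side. One read spends roughly 50 bases on barcode structure, so it reaches only about 25 bases past the junction. With typical alignment scoring, that gap costs around 66 points and recovers only 25, so clipping the read wins. Its mate recovers about 75, which is marginal after trimming or with an asymmetric deletion. Bulk editing analysis usually merges reads and tolerates long gaps, whereas a general variant caller may lose these alleles. The unedited control has no such gaps and cannot expose this, and a cell's other allele can supply the ten reads.

How far would the number fall? If all long deletions are scored as unedited, it becomes 39%. If they are discarded, and cells are called from their remaining allele, it becomes roughly 39 out of 74, or 53%. Partial recovery would raise either figure.

My forecast is therefore about 40–53% for an on-specification lot, and a range centred on 65% risks rejecting good product. I am moderately confident of the shortfall, but less sure of its size, which depends on the software. Write that range as provisional, and before fixing it, pass simulated reads with the specified edit mixture through the exact pipeline, which costs no instrument run.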